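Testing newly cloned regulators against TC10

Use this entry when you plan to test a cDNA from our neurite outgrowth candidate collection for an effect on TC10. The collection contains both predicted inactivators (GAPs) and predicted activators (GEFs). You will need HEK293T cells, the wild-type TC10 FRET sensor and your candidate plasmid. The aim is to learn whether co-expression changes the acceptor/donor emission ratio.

1. Assign GAPs to attached, unstarved cells and GEFs to starved, trypsinized, chilled suspensions. In HEK293T cells the sensor is near its ceiling in fixed monolayers and at its floor in those suspensions, so one shared preparation would obscure one class of regulator.

2. Include sensor-only cells in each preparation, because their baselines differ. Add p50RhoGAP wells to GAP plates to show what a real decrease looks like.

3. For GAPs, use poly-L-lysine-coated plates to hold the cells down. Fix 48 hours after transfection for 15 minutes in PBS containing 1.0% formaldehyde, wash twice in PBS and read in the plate without delay.

4. For GEFs, switch at 48 hours to serum-free medium with 2.0% bovine serum albumin for 6 hours. Wash in PBS, trypsinize briefly, take up in cold PBS and leave unfixed on ice until reading. This gives a low starting signal, although a GEF that requires adhesion or serum could be missed.

5. Compare each candidate with its matching control. Advance GAPs that reduce the ratio and GEFs that increase it.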